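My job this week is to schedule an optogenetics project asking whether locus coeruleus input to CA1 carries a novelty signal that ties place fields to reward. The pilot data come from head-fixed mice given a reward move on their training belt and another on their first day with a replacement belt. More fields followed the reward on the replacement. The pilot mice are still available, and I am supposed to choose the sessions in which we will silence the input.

Before choosing, I need to know that there is a novelty effect to silence. The replacement was also these animals' second environment, where goal coding can take over and survive familiarization. I will run the pilot mice on it until they have as many laps as on the original, then shift the reward again. If goal referencing falls toward baseline, targeting first exposure makes sense. If it persists, our hypothesis must address history. Such persistence has little evidence behind it and labs get different results, so our own retest should guide the schedule.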